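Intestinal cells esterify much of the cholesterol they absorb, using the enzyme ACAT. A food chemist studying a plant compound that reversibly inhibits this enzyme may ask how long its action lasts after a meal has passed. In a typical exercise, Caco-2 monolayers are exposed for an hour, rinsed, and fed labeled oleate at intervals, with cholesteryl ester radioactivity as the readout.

Taken at face value, these counts would make the compound seem shorter-acting than it is. Cholesterol collects near the blocked enzyme and fuels a surge of esterification after rinsing. To remove that advantage, dissolve the cells in CHAPS and KCl at each interval, and transfer the lysate into phosphatidylcholine–taurocholate micelles carrying a fixed excess of cholesterol. Measure ester formation from labeled oleoyl-CoA per milligram of protein, relative to equally rinsed vehicle cultures. First establish that unrinsed cells still show dose-dependent inhibition in this assay, since dilution may weaken some compounds' effects.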